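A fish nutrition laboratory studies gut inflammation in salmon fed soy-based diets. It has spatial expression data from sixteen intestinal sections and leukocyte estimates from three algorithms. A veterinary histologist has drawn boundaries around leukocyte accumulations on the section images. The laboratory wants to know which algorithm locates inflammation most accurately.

**What is the standard scoring, and where does it fail?**

It treats enclosed spots as positive and the rest as negative. However, entire accumulations can go undrawn, penalizing algorithms that locate them. In theory, marking only half the true positives cuts a perfect detector's average precision to about 0.5.

**How can the laboratory tell who is wrong?**

Gather every algorithm's unmarked spots above Q3 + 1.5 × IQR for their section, including sections without drawings. Shuffle their spot-sized crops with equally many random other crops and some from inside the boundaries. Have a different histologist, given no groups or predictions, assign infiltration grades of 1 to 3. Use a one-sided rank-sum test for candidates exceeding random crops. Elevated grades resembling the enclosed tissue point to incomplete drawings, whereas background grades point to algorithm errors.

**What can it conclude afterward?**

With the positive grade chosen in advance, it can favor an algorithm if the ranking holds using original labels, correcting reviewed spots, and removing disputed spots. Evidence on how often omissions occur is thin, so its own review must show whether they matter in these sections.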